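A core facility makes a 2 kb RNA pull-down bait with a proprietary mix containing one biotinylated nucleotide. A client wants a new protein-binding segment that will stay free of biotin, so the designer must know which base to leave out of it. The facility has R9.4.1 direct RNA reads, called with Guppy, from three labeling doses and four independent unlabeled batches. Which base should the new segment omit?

**1. How do mismatches arise in these reads?**

Guppy infers sequence from a current shaped by about five nucleotides at once. Even unlabeled RNA shows roughly one substitution in ten bases, with U faring worst. Modifications add errors, possibly by upsetting nearby U calls, although that mechanism is untested.

**2. Why not omit the base whose total mismatch rate grows most?**

Biotin on C can raise errors chiefly at U, even after an overall background is removed. The designer could build a U-free segment that still takes up biotin at its cytidines.

**3. How should the choice be made?**

Give every position its own baseline. Its score is the labeled error rate minus its mean unlabeled rate, where each rate is mismatches / (matches + mismatches). Set coverage and noise limits from the unlabeled batches. Omit the base that is commoner among the 100 highest scores than among the 100 lowest or in the bait overall. Confirm that other cutoffs agree and that unlabeled comparisons show no enrichment. Support comes from little data, so check a bait with a known label before ordering.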